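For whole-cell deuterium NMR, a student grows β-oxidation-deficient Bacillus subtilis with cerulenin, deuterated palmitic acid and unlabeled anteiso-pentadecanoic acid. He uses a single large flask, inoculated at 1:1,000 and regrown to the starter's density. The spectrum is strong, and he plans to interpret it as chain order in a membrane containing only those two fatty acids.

**1. Does the thousandfold expansion establish 99.9% replacement?**

No. It establishes that about 0.1% of the chains are inherited, while ignoring any made during growth. A strong spectrum shows that label is present, but unlabeled native chains are invisible to deuterium NMR. Without further analysis, he should report the single passage and an unknown native content.

**2. How should he decide when to harvest?**

He should make serial 1:20 passages at OD600 0.8–1.0 with fresh cerulenin, examining fatty acid methyl esters by GC/MS each time. The endpoint comes when unsupplied species, including iso-branched chains and anteiso-17:0, are within his tolerance, confirmed in the NMR batch itself. Clearance and adaptation may take five to eight passages, or about 22–35 doublings, against his ten. This estimate is weakly established and may vary with the medium, so the chromatograms take precedence.

**3. Which control belongs beside every passage?**

He needs a culture with inhibitor but no fatty acids. Growth means the block is ineffective. Absence of growth is compatible with a trickle of synthesis, so the control cannot replace GC/MS.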